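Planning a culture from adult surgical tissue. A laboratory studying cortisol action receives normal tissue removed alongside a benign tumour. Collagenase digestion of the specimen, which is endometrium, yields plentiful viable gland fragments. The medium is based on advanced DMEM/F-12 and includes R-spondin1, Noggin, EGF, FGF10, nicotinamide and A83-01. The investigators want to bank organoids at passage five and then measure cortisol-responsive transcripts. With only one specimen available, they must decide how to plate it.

Most workers would first try Matrigel domes, and here that choice is correct. The point to settle before committing scarce tissue is whether its organoids arise through cell division or through aggregation.

Adult human adrenal cortex illustrates the second route. Although it is digested similarly and fed a similar medium, its cells have little proliferative reserve and must assemble with their neighbours. A gel probably interferes, since embedded cells tend to grow adherently and are largely lost on passaging. Suspension on low-adhesion plates is therefore the default for that tissue.

The present specimen is endometrium. Its glandular epithelium contains progenitors capable of generating whole organoids while fixed in place, so the reason for omitting matrix does not apply.

Resuspend the fragments in ice-cold Matrigel, dispense small drops and let them set at 37°C. Cover them with complete endometrial medium and refresh it every two to three days. Fragment and re-embed the organoids roughly every seven to ten days. Provided that hollow spheres re-form after each split, banking at passage five can proceed as planned.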